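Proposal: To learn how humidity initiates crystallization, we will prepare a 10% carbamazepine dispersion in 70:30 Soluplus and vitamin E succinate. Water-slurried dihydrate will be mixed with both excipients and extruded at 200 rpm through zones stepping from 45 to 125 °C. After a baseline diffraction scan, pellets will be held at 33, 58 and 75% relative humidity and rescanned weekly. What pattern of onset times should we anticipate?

Review: The onset times depend on the starting material, whose preparation contains a race. One component passes through a temporary state while the component meant to preserve it is still softening. Where the first process finishes ahead of the second, the product keeps no benefit from that state.

Dehydration at 40–80 °C probably leaves the carbamazepine disordered, but it recrystallizes at about 85–90 °C, before the Soluplus flows well. Your pellets are therefore likely to contain crystals from the outset, possibly too few for diffraction to detect. These could act as seeds, shortening onset times, and you would report the growth of existing crystals as the birth of new ones. Wetter pellets may well change first, but storage stability in this system isn't established.

Please revise the method so that the drug dehydrates within a finished melt. Pass the excipients alone through two kneading blocks at 140 °C, and cool them with the drug port, later zones and die set to 60 °C. Add fully hydrated drug from a separate feeder, with a 90° kneading block directly after it and long-pitch conveying elements beyond. Examine baseline pellets by polarized light microscopy. Should crystals remain, strengthen the mixing or reduce the loading before raising the temperature.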